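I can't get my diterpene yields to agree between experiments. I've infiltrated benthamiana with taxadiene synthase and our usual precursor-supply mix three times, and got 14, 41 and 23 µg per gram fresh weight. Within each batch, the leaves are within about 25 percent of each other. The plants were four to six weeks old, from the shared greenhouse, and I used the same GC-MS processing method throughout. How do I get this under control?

The plants are the likeliest cause, since four to six weeks is a wide range and greenhouse conditions drift. Fix the age, leaf position and harvest time, and use a growth chamber if possible, at least after infiltration.

Next comes the Agrobacterium. Start from fresh streaks, harvest at the same growth stage, and standardize each strain's OD and acetosyringone induction.

Identical processing doesn't exclude analytical drift, so first rerun retained extracts from all three batches together with fresh standards. If they converge, fix the calibration. If not, check the internal standard stocks and extraction, then test two plant ages against two independent culture preparations.

If your mix includes HMGR, also try it without taxadiene synthase. HMGR raises a host compound that shares m/z 272 and 122 and can merge with taxadiene, so check the peak's leading edge for its 218 and 203 ions.

Some variation will remain, so include a reference mix on every plant and report yields relative to it. Frozen aliquots of pooled leaf powder make a useful extraction control.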